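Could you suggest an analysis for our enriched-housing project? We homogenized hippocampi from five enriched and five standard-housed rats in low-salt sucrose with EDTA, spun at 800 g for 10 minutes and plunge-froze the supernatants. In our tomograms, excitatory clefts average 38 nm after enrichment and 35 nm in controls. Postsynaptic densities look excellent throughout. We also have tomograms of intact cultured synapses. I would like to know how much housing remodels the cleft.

Your 3 nm could reflect a different mixture of fragments. Terminals carrying just an open postsynaptic patch can have clefts near 40 nm, about 30% above intact width, despite excellent densities. Those with a sealed postsynaptic compartment stay around 32 nm. A pooled mean is therefore roughly 32 + 8f nm, where f is the open share, and raising f from 0.4 to 0.75 would produce nearly your whole effect.

1. With housing labels hidden, follow every postsynaptic membrane through its volume and score it sealed, open or uncertain.
2. Tabulate counts and mean widths by class for each rat.
3. See whether the open-minus-sealed difference recurs across rats. Support for this widening is limited, so your own check matters.
4. Compare sealed terminals from control rats with your cultures, using identical membrane landmarks. If both classes disagree with the cultures, examine buffer, tissue source and measurement settings.
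5. Test housing within the sealed class, with rats as replicates.

If the effect vanishes within each class, the mixture explains it.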